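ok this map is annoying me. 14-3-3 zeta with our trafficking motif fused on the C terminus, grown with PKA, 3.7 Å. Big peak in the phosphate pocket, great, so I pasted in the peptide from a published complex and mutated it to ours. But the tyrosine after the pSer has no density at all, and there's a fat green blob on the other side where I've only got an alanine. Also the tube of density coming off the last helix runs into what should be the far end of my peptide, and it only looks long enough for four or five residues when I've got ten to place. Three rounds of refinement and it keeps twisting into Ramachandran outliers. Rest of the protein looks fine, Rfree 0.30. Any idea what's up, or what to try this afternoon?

My best bet is that a phosphorylated linker serine is in the pocket, with the chain running backwards. Is there a serine or threonine two or three residues before your motif's arginines? Read backwards, that resembles a normal site, and PKA may phosphorylate it. It would sit about five residues earlier than intended, explaining the short tube, wrong entry end and missing tyrosine. The blob could be one of those arginines. The map alone may not prove this at 3.7 Å.

Otherwise, your intended site may be bound or pasted in backwards, or another serine or threonine may be phosphorylated. The motif could also come from the other subunit or a symmetry mate, which is common in these fusions, with part of the linker disordered. That would explain the length, but not the side chains by itself.

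This afternoon, delete the peptide and linker, refine with a little coordinate shaking or simulated annealing to reduce bias, and inspect the difference map with symmetry displayed and modest sharpening. Superpose the published complex using the protein alone to check your original placement. List every serine and threonine in the tail, then count residues along the tube from the last helix's conserved tryptophan to the pSer, allowing at most about 3.5 Å each. A continuous path too short for ten points to the linker, but a short straight-line distance doesn't, since tethers can loop.

Build each feasible candidate in both directions, starting with polyalanine rather than dragging the old coordinates round. Add the clear side chains and refine each model identically, with NCS and reference restraints on the protein and Ramachandran restraints off for the peptide. The right one should fill the blob, connect without strain and stay in allowed regions. Judge each groove separately, since occupants can differ. Rfree will barely distinguish the models.

If it stays ambiguous, model only the phosphate and convincing backbone, and report it as ambiguous. Map the phosphosites by MS/MS, though finding your site phosphorylated doesn't prove it's the one bound. The stronger test is to change linker serines and threonines to glycine or alanine and see whether the density changes. Bound linker is an artefact of the construct, and even a reversed motif could be imposed by the tether, so confirm it with a longer serine-free linker or free peptide before calling it biological.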